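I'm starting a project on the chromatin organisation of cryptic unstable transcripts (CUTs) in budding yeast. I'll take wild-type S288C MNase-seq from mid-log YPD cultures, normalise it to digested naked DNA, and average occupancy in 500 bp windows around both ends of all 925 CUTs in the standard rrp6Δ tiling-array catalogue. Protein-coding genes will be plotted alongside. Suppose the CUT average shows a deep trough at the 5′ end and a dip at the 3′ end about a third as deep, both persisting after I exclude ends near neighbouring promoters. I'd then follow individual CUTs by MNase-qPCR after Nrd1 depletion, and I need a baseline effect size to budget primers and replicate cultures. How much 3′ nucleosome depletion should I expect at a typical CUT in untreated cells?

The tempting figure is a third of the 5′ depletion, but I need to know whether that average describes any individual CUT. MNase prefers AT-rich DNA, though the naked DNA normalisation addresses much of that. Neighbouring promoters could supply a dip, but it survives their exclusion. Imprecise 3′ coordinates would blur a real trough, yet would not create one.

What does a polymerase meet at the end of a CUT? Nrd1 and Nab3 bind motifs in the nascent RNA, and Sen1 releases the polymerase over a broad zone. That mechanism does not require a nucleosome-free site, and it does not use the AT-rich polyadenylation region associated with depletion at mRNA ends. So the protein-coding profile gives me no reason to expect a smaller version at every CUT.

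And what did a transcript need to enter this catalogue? It had to appear more abundant without Rrp6 on a tiling array. My plan never retests that property, although every conclusion about CUTs depends on it. A mean gives doubtful members the same weight as secure ones, so a feature belonging to a small group could pass for a mild feature of all. Equally, the dip could be shared throughout, and I cannot choose between these by inspecting the mean.

The deciding fact is observational and could not have been reasoned out. Entries whose stabilisation fails to hold up by sequencing, about one in five, dominate the dip, while verified CUTs show clear depletion only at their 5′ ends. That knowledge comes from a small base of averaged profiles, so it does not promise that every locus is flat.

My working baseline would be no well-defined 3′ depletion. I would first compare the catalogue with replicated, strand-specific rrp6Δ and wild-type RNA-seq, keep entries that rise roughly twofold or more along their length, and replot those apart from the rest. I would mask each short CUT's own promoter so that it cannot contribute to the 3′ window. Only then would I order primers for verified loci, budgeting cultures from their measured variability and the smallest response to Nrd1 depletion that would matter.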